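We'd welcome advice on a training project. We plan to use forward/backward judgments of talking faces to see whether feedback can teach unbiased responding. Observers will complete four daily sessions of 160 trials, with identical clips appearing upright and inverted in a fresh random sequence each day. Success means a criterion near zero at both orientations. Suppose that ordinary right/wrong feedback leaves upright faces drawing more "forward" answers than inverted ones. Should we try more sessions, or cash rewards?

The usual suspect would be unequal footage, such as fewer blinks in one set, but your clips are identical across orientations.

More relevant is that observers must decide whether one property is normal while another, far easier to see, jumps between normal and abnormal. In those circumstances the easy property may capture part of the response, and following its jumps may take effort. In your sessions, being upright probably becomes a reason to press "forward", and changes of orientation probably delay the inverted trials. Your sequence could be sustaining the very gap that your feedback is meant to remove. You might then declare a face bias resistant to training, or spend weeks paying people to overcome it.

Random interleaving can produce criterion and reaction-time differences on its own, so try blocking before either of your options, and preferably from the outset. Divide each session into 80 upright and 80 inverted trials, changing only at a rest break. Have half the observers begin with each orientation, and shuffle 40 forward and 40 backward clips within each block.

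The evidence is limited, but the gaps in criterion and speed should become small or undetectable, while upright faces stay easier to discriminate. Then compare each criterion with zero. A shared preference for "forward" may remain, and that is the bias on which to test your feedback.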